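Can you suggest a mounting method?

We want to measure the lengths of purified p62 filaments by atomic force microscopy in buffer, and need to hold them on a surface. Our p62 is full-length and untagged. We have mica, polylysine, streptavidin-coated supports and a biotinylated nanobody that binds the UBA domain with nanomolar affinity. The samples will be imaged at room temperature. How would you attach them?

The nanobody looks convenient, but it would make a binding partner the handle for an object whose assembly you're measuring. Such a handle can take the object apart, even when it grips well away from the polymerizing domain. You might then see stubs or scattered particles, underestimate the lengths, and blame your protein preparation.

This is a real possibility with p62. One UBA nanobody disrupts its oligomers although PB1 is untouched, leaving fewer large particles and a peak that elutes near a PB1 mutant. The mechanism is unknown, and I can't say whether yours would do it, particularly when tethered.

I'd start with direct adsorption to mica, using polylysine if needed, and compare the lengths with negative-stain images of the same batch. If you need the nanobody, first mix it with p62 in excess over subunits and run gel filtration beside untreated wild type and K7A/D69A. Check all fractions on gels. Should full-length p62 move from the void towards the mutant, choose another handle. If it stays, confirm that filament lengths match untreated grids before relying on capture.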